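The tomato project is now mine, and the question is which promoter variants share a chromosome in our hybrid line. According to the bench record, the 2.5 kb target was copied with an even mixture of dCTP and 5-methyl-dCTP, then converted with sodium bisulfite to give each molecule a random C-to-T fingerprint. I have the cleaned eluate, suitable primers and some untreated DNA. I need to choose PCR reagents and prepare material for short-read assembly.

Does this amplification need anything unusual? The case I have to watch for is a template of roughly 10 kb converted with TET2 and APOBEC. There, standard nucleotides can yield hardly any intact product, and adding 5-methyl-dCTP to the PCR can get it working.

This sample was converted with bisulfite, though, and it spans only 2.5 kb. That is comfortably below the roughly 5 kb ceiling set by bisulfite damage, and no need for the additive has been shown with this chemistry. The methylated nucleotide did its job when the fingerprints were laid down.

I will therefore use a uracil-tolerant polymerase with 200 µM of each ordinary dNTP, running just enough cycles to obtain a usable 2.5 kb band. After sequencing, I will verify that about half the cytosines converted and group the reads by fingerprint, aiming for 100-fold coverage or more per molecule. Reads from the untreated DNA will restore the original bases. I will then discard chimeras and combine at least ten molecules for each haplotype.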